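A half-mass band can appear on a native gel when a protein complex has been treated with the cross-linker DSSO, although the complex remains whole in solution. Possibly the reagent weakens a contact, and electrophoresis pulls the halves apart.

Gel filtration can similarly separate proteins that bind through opposite charges. Salt screens their attraction while the column dilutes them, so real partners emerge apart. Both procedures can undo the very thing they are used to detect.

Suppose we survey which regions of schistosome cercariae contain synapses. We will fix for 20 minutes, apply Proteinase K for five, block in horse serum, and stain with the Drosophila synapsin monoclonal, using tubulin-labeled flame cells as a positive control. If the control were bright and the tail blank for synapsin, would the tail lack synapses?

Again the target must survive processing, which can erase vulnerable features and leave tougher ones standing. The pattern matches, although the mechanisms differ.

| Case | Treatment | Apparently missing |
|---|---|---|
| Gel | Cross-linking and electrophoresis | Whole complex |
| Column | Salt and dilution | Binding |
| Cercaria | Digestion | Tail synapses |

The survey would therefore risk understating the nervous system.

Anti-synapsin staining is sensitive to Proteinase K, probably through epitope loss, which is easily mistaken for poor penetration. The control cannot exclude this, since brief digestion often removes neural tubulin labeling yet spares flame cells. Fix for 2 hours in 4% formaldehyde, replace the enzyme with 20 minutes in 1% SDS in PBS, and look for the two tail cords that successful staining reveals.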